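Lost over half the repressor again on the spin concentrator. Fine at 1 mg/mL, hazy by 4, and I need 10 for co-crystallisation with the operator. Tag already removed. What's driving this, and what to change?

Most likely the free repressor is reaching its solubility limit, made worse by the concentrated layer at the membrane. My first change would be to add the operator before concentrating, since the complex is often much more soluble.

Mix at 1 mg/mL or below, using 1.2 duplexes per binding unit (usually a dimer). If it clouds on mixing, combine in 500 mM NaCl and dialyse down to 100 to 150 mM. Spin at about 2,000 g in five-minute bursts, mixing between them.

If losses continue, consider these:

- The salt may be too low or the pH too near the pI. Keep free protein in 300 to 500 mM NaCl with 5% glycerol, at least one pH unit from the pI recalculated without the tag.
- Exposed cysteines may be oxidising. Add 1 mM TCEP if a non-reducing gel shows extra oligomers.
- The membrane may be taking some too, although that wouldn't explain haze. Try regenerated cellulose with a cutoff below half the protein's mass.

Test small portions with DNA, higher salt or shifted pH, then spin and compare supernatants by gel or Bradford, because DNA swamps A280. Haze that clears with salt points to reversible electrostatic association.

If the complex stalls at 4 to 5 mg/mL, set trays anyway, as that is often enough.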